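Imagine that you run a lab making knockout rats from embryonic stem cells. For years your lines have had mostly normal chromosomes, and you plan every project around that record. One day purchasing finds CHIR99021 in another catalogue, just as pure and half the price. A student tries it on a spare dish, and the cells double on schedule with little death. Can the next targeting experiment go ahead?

Notice that your whole chromosome record was earned with one supplier's compound. With another's, aneuploidy can double, or worse, in around three passages, and the dish may look just the same. Related impurities might be responsible, although that is unproven, and we do not know how common the problem is.

So you look at the chromosomes before you commit your stock. Take a vial of known karyotype, grow half with each product, and hold everything else constant. After three passages or more, have someone who does not know which is which score about 55 G-banded metaphases from each.

Call the old and new euploid fractions a and b, each from n metaphases. Your loss is a − b, with a 95% margin of 1.96 × √[a(1 − a)/n + b(1 − b)/n]. Is b high enough for injection, and could you live with the loss at the top of that interval? You switch only with two yeses. Then plan from today's figure, because half the euploidy could mean screening twice the clones.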